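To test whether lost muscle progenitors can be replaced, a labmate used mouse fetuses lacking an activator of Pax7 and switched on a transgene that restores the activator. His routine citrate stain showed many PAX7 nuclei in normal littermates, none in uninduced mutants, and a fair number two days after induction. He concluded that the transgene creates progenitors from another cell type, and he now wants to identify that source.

The progenitors may have been there all along. Restoring the activator could simply lift their PAX7 above a detection limit that normal littermates never tested.

Before seeking a source, he should restain uninduced mutant muscle, comparing citrate, acetone and both against no-primary controls. Acetone treatment means 10 minutes at −20°C, then 10 minutes of air-drying before blocking. Its benefit is only thinly documented. He should then recount every group using the treatment that best reveals mutant nuclei. Even if the baseline stays blank, claiming conversion requires lineage tracing.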